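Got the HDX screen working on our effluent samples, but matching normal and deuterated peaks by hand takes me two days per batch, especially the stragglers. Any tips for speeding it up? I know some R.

Script the matching and review only the ambiguous cases.

- Pick features separately for each solvent with xcms or MZmine, and group adducts. Hold off on deisotoping the deuterated data, which can discard real peaks.
- Expand each normal feature to m/z + n × 1.00628/z for n from 0 to 12, then match within 5 ppm using data.table::foverlaps. For the hydrogen count, subtract one from n for [M+D]+, or add one for [M-D]-.
- Fit retention drift with loess on 20 to 30 confident gradient pairs, then rank candidates by retention residual, intensity and MS/MS similarity.
- Rerun stragglers with a 2 to 3 minute window, and extract missing ones directly from the raw data. Plot paired chromatograms into one PDF for review.
- With D2O/MeOD, match wash peaks separately, from two minutes before the gradient ends to beyond their normal time. Long-tailed surfactants can elute many minutes earlier, so rely on fragments and homologues moving together, and check your column with a standard.

Test it on a batch you've already matched, and save confirmed pairs as anchors for the next.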